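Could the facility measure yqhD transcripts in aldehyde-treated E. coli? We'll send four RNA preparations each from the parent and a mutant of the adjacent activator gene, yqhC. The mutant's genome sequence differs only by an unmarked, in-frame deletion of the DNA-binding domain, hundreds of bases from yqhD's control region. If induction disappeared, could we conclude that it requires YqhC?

Deleting a regulator beside its target can mislead, because any damage to the target gets counted as lost regulation. The Keio ΔyqhC strain, for instance, also lacks the start of yqhD, which is why such library deletions need mapping and sometimes rebuilding.

For that to happen, the missing DNA has to include part of the target or its control sequences. Your deletion's extent is already known, and it stops well short of both.

So yes, the ordinary interpretation would hold: induction requires functional YqhC under your conditions. Send the eight samples as planned, and we'll report yqhD levels relative to the parent.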